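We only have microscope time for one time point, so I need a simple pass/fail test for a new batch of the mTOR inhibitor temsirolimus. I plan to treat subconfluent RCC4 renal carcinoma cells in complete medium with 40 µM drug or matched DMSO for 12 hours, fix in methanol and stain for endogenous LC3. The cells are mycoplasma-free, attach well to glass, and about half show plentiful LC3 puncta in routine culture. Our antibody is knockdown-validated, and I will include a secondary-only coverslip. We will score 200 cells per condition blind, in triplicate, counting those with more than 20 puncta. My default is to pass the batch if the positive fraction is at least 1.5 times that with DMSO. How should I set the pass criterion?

I start with the arithmetic. If about half the DMSO cells score positive, a 1.5-fold rise needs about 75%, and the ceiling is twofold. With 600 cells per condition, counting error is only about two percentage points, so that rise would be detectable. Antibody validation and the secondary-only coverslip cover staining specificity, methanol preserves membrane-bound LC3, and the DMSO is matched.

But must active drug raise the count? Puncta reflect the balance between autophagosome formation and clearance. Inhibiting mTORC1 promotes formation, but it also boosts lysosomal function, and LC3 is consumed along the way. These cells start with plenty of puncta, so after 12 hours of faster turnover the count could be unchanged or lower. A good batch could fail.

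Then I consider what else 40 µM does. Temsirolimus inhibits mTORC1 at nanomolar concentrations, so a batch with only 1% of its activity would still supply about 400 nM, which should saturate the target. Tens of micromolar also risks toxicity and membrane stress, which could accumulate puncta regardless of potency. A bad batch could pass.

Reversing or relaxing the threshold fixes neither problem. A lysosomal blocker would help separate formation from clearance, but would push an already high baseline towards the ceiling. I only need to know whether the drug inhibits mTORC1, and phospho-S6 reports that more directly, with a predictable direction, in one imaging session.

I would therefore drop the LC3 criterion. I would treat with 20 nM drug or DMSO for two hours in complete medium, fix in formaldehyde and stain for phospho-S6 (Ser240/244), including a known-good batch if available. As a working cutoff, I would pass the batch if background-subtracted intensity falls by at least half in all three replicates, and comparably to any reference batch.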